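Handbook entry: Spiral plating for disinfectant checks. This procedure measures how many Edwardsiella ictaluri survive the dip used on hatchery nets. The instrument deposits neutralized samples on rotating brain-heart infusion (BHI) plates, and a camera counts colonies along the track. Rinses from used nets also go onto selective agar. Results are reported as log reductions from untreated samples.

1. Cool autoclaved agar to 45–50 °C, because heat destroys the enzyme added next.
2. Mix filter-sterilized bovine liver catalase into every counting medium at 100 U/mL. Plain BHI can yield patches where the camera needs distinct colonies, probably because peroxide stops isolated cells from growing.
3. Measure selective recovery against nonselective catalase agar, because a plain reference may itself undercount.
4. Run a pure culture with and without catalase beforehand, because support is limited to one strain. Omit the enzyme only if both give equal, well-separated counts.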